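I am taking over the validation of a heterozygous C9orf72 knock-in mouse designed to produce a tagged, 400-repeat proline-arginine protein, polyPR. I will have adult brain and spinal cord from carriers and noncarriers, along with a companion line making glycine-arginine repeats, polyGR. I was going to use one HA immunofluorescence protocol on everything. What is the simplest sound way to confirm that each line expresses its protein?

Test for polyPR by immunoassay of denatured lysate, and keep your HA stain for polyGR. The shared tag does not ensure shared visibility. In this design polyGR stains well, whereas one heterozygous polyPR line gives no HA or PR staining at six months despite expressing the protein and eventually losing motor neurons.

Set aside unfixed brain or cord at dissection. Homogenize it in RIPA buffer supplemented with 2% SDS and inhibitors, sonicate, and centrifuge for 20 minutes at 13,000g and room temperature. Load the supernatant into a Meso Scale Discovery sandwich assay that uses anti-PR PR32B3, at 2 µg/ml, on both sides. Noncarrier lysate defines background, and polyGR lysate checks cross-reactivity.

This detects polyPR at three months. Its superiority to staining at equal ages is unproven, so section tissue from the same animals too, with polyGR as your tag control. If neither test finds polyPR, check RNA, repeat integrity and assay sensitivity. If lysate alone finds it, report expression, state that localization is unknown, and carry on characterizing the line.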